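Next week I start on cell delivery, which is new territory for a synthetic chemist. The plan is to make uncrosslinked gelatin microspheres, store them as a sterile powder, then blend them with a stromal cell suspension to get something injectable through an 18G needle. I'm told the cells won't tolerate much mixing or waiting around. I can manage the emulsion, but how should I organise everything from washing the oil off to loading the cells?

Split the work so that the powder is made, sterilised and tested well ahead, and the cells go in last. The main constraint is that uncrosslinked gelatin melts at around 30 to 35 °C once hydrated. Work at about 20 °C, and expect it to dissolve at body temperature. If you need a lasting scaffold, you will need crosslinking.

Chill the emulsion to 4 °C, decant the oil and wash three to five times with cold acetone, until a drop of the washings leaves no grease on glass. Air dry a thin layer in a ventilated place for 24 hours at 25 °C and about 25% relative humidity. High vacuum, even without heat, can slow wetting, so the paste needs more mixing to stiffen unless you soak the beads first. Check residual solvent and sieve to roughly 50 to 150 µm. That leaves room for swelling within an 18G bore of about 0.84 mm.

For initial lab work, soak in cold 70% ethanol, rinse with absolute ethanol and air dry aseptically. This only disinfects, so for a sterile product use gamma irradiation, typically 25 kGy, and retest the gel afterwards. Start with low endotoxin gelatin, check sterility and store sealed single use portions with desiccant.

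Rehearse without cells, trying 100 to 200 mg of stored powder per mL of final liquid until it injects smoothly and holds its shape. On the day, hydrate the powder in about 80% of the liquid for 15 to 30 minutes, or an hour if it was vacuum dried, using HEPES buffered medium to hold the pH in air. Adding cell suspension directly to dry powder saves a step, but exposes the cells to more mixing and local dehydration.

Only then harvest the cells, ideally with an experienced colleague. Resuspend them in the remaining 20%, aiming for 1 to 10 million per mL overall. Blend through a wide Luer connector between two syringes with five to ten slow passes, excluding air, and inject within about 30 minutes.

On the first run, check viability before mixing, after mixing and after the needle, aiming above 80%. Conveniently, diluting the paste in 37 °C medium releases the cells for counting.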